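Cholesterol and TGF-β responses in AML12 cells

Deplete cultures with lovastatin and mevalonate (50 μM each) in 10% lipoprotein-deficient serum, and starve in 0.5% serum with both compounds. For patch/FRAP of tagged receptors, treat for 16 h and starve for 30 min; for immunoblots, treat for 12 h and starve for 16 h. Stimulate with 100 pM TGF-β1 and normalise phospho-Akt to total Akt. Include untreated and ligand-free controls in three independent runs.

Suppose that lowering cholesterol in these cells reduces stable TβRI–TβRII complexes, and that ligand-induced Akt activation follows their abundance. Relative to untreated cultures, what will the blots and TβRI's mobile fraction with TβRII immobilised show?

Let's follow a cell through each schedule. Lovastatin restricts its cholesterol synthesis, and lipoprotein-deficient serum removes most of its outside supply, so membrane cholesterol falls over hours. Our FRAP cell is measured after 16.5 hours, and our blot cell after 28 hours.

Could they arrive in different states? To overturn the prediction, the blot cell would need to regain most of its cholesterol during starvation. It will have raised its LDL receptors, but 0.5% serum offers at most about a twentieth of the usual lipoprotein supply, and lovastatin is still present. The FRAP cell has only 30 minutes in that medium. We may get somewhat different degrees of depletion, but both cells should still be depleted when ligand arrives, which is all a comparison of direction needs.

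We should also ask whether our cell runs short of the isoprenoids that anchor Ras and Rho, since that could lower Akt activation independently. The low mevalonate supplement is there to support those branches without restoring bulk sterol synthesis, and it remains present throughout starvation. A shortage severe enough to dominate the response is therefore not our likeliest outcome.

Under the stated supposition, we expect TGF-β1 to produce a smaller rise in phospho-Akt over total Akt in depleted cultures, with each compared against its own ligand-free control. With TβRII immobilised, fewer TβRI molecules will be stably tethered, so TβRI's mobile fraction will be higher than in untreated cultures, moving towards its value without TβRII crosslinking.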